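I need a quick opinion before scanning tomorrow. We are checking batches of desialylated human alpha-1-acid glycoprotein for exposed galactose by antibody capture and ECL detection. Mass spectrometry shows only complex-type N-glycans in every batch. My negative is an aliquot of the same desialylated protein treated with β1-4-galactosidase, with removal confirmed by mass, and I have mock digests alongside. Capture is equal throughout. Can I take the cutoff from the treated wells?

Yes, you can. The worry with ECL concerns yeast-made or other mannose-rich controls, which may bind despite lacking galactose and so mask positives. Results on that vary among labs, and such controls need checking against buffer. Your material has only complex glycans, and your negative is the test protein with its galactose verifiably removed, so proceed normally.

Choose an input below saturation and confirm that the treated wells read near buffer. Set the cutoff at their mean plus three standard deviations, and pass batches that exceed it.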